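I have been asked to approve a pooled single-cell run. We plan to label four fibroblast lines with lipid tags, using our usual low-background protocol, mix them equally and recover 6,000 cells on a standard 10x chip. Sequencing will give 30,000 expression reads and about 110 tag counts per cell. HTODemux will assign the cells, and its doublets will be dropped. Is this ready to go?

The step that gives me pause is the one where a single extra positive condemns an observation. When thousands of ordinary cases each get several chances to fail a test, false exceptions can outnumber real ones. Here every singlet is tested for three tags it shouldn't have, and any mistake costs me a good cell.

That only matters if those mistakes are frequent enough. With HTODemux, false doublets can multiply as depth goes from hundreds to thousands of tag counts per cell, probably because faint contamination begins to resemble signal.

So where are we on that scale? We will have about 110 counts, around the depth at which most callers perform well. A noisy library might need more reads, but our staining gives little background. I see no reason to change the caller or the depth, and I'll approve the run with HTODemux as written.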